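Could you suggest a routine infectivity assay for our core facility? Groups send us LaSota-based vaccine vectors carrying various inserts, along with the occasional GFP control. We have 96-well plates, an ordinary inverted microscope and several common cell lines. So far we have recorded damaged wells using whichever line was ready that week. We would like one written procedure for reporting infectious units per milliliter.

Standardize the cells and medium first, because they decide whether you can see infection at all. Make adherent Vero in serum-free VP-SFM your default. HEK293 can underreport a vaccine whose only effect is occasional rounding, and DF-1 can look untouched.

1. Plate 15,000 cells per well in 100 µL of medium with glutamine.
2. A day later, exchange it for 100 µL of tenfold sample dilutions, eight wells each, with 1 µg/mL TPCK-trypsin. Mocks also receive trypsin.
3. Hold at 37°C and inspect on days 4 and 7 for aggregates or broken monolayers, judged against mocks.
4. Report TCID50/mL as 10^(x + S + 0.5), where 10^−x is the last dilution with every well positive and S sums positive fractions from that dilution on, counting it too.

Qualify each incoming construct separately, since a GFP control can make unsuitable cells look adequate. The default rests on few constructs, so run triplicate plates across candidate cells and media. Keep the combination giving clear, early damage, the highest titer and healthy mocks.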